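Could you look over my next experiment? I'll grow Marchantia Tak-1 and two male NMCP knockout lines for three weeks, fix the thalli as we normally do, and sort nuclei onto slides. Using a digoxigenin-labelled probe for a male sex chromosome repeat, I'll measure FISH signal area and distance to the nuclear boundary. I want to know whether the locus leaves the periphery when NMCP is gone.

The detail that matters is your normal fixation being applied to NMCP knockouts. At routine formaldehyde strength, this repeat shows up in Tak-1 but gives no signal in the mutant.

Fix all three lines in 0.1% formaldehyde before isolating nuclei, which brings the signal back. Make 125 µL of 16% stock up to 20 mL, and use one time and temperature throughout. Check that DAPI outlines are whole and Tak-1 keeps its compact, mostly peripheral signal. Expect a looser, internal mutant locus, and report what fraction of intact nuclei are labelled. If a knockout remains blank, probe chromosome spreads alongside Tak-1 before considering a deletion.

Why only the mutant fails is unsettled. Crosslinks might obstruct denaturation or probe entry in its chromatin. They might instead dim every sample equally, with only the diffuse mutant signal sinking into background. Recovery at 0.1% fits either account, so it cannot tell you which is right. The choice at the bench is the same under both: use 0.1% for every line you compare.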